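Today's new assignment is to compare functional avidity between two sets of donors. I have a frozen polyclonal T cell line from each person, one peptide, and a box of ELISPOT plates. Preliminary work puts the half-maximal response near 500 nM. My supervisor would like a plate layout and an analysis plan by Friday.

My instinct is to cluster doses around 500 nM and compare EC50s. But each line contains many clones, and the donors might differ in only a few. If I imagine 90% of responders with a 500 nM midpoint and 10% at 0.5 nM, the response at C nM is 0.9 × C/(C + 500) + 0.1 × C/(C + 0.5). Half-maximum comes at about 400 nM, a shift I would dismiss as noise. Meanwhile, the dose for a 5% response drops from about 26 to 0.5 nM. I should design around that tail.

First I will catch every line at its first doubling and make sure the proportions of specific cells are close.

The crucial choice is to reach about five logs under the midpoint, wasting little on the plateau. I will use 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM, adding lower doses if a pilot responds at the last. I need to resolve a few percent of maximum, so I will try 30,000 cells per well, duplicated, with several blanks.

I am writing down the primary outcome now: the smallest dose with raw spots at least twice the blanks, about five spots in excess, and all stronger doses positive. Those values go into a Mann–Whitney test, where lines positive at the floor share a rank. EC50 becomes secondary, and I will examine every raw curve, since one sigmoid would erase a tail.

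Could sheer response size fake this? Yes, because at unit slope a doubled response roughly halves my endpoint. I will need similar blanks and tails that persist after dividing by each line's top count. I will also redo a subset. If peptide–MHC tetramer is available, I will find the lowest concentration staining double the cells that a control tetramer does.

Support for this endpoint is slim, so I will let those checks decide. If whole curves merely slide in parallel, EC50 will serve.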